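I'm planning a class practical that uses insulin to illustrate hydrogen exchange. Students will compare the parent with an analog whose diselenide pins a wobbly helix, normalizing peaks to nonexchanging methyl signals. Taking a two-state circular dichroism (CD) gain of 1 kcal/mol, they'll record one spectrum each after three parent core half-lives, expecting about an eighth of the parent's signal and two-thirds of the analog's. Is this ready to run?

Best answer: Uneven student pipetting is the obvious hazard, but the methyl normalization cancels differences in signal from the amount loaded. The weaker link is a forecast from a model whose components were chosen in advance. Signal belonging to none of them still has to go somewhere. NMR fits of cocoa butter can report a crystal form that is absent, probably because its term mops up what another rigid term cannot describe.

Your fit offers only fully folded and fully unfolded insulin, while CD also sees the wobbly helix, which may melt by itself. Pinning that helix probably gets booked as extra stability for the entire molecule. If the core slows only 1.3-fold, students will compare about 13% with 20% remaining signal, and may decide that the practical failed.

Change the plan. A two-state CD fit can greatly overestimate the global benefit of securing a helix outside the core. The size isn't well established, so regard fivefold as a likely upper limit. Have the class pool a time course for each protein, using identical times from a quarter of the parent's half-life to three half-lives, plus a few later ones. Confirm beforehand that you can get rates to about 5%. Assign one group to immediate one-dimensional spectra of fast amides near the bridge, where the contrast may be clearer.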